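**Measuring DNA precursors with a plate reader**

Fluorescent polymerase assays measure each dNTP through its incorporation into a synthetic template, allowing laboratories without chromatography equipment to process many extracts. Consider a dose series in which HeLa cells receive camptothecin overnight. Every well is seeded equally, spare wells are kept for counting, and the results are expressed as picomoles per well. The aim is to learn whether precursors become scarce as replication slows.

Camptothecin blocks replication at topoisomerase I, downstream of precursor production. Provided ribonucleotide reductase stays active, reduced demand should leave some dNTPs in modest excess. Which ones respond depends on the system.

Equal seeding does not guarantee equal numbers at harvest. Treated cells divide less, and those that die release their nucleotides, so a well can yield less even when each remaining cell holds more. Process the readings as follows.

1. Count intact cells in the spare wells at every dose.
2. Divide each of the four dNTP amounts by the matching count, and then by the corresponding untreated value.
3. Use summed NTPs as an alternative reference only if a separate assay shows that they remain proportional to intact cells. The polymerase assay does not measure them, and a drug-induced NTP rise would pass for dNTP depletion.
4. Judge the four pools as a set. Broad gains speak against scarcity, whereas deep losses in several suggest inadequate supply.

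Laboratories have not all seen the same response. Test the expectation with a brief, low-dose exposure that slows replication while killing few cells.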